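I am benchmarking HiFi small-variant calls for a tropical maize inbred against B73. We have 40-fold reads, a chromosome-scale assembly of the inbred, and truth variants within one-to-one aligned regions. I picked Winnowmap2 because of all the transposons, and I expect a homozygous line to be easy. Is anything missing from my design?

A tropical inbred contains plenty of sequence absent from B73. Its reads can map confidently inside your scored regions, doing more damage than polyploidy would. Add minimap2 and expect a higher F1 than from Winnowmap2, though they tie in humans. Compare both, because evidence is sparse and minimap2-derived truth may favor minimap2.

Next, simulate 10-fold and 30-fold reads from your assembly. Call variants before and after keeping only reads with over half their bases from one-to-one regions. If precision recovers and no longer drops with depth, mismapping is responsible.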